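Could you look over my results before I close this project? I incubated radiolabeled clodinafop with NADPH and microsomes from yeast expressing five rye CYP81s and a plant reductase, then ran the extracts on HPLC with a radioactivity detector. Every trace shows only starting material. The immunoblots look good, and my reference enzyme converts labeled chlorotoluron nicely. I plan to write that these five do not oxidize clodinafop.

Hold that sentence until you have fed living cultures. Some CYP81s yield nothing detectable from clodinafop or pinoxaden as microsomes, yet oxidize a little in intact yeast. Using a radioactivity detector does not remove that risk. Your blots establish that protein is present, and your reference validates only chlorotoluron.

Induce all five strains and an empty-vector strain, add labeled clodinafop, and incubate for 24 hours. Compare the supernatants for small peaks above the empty-vector background, since yeast may alter the compound itself. Confirm oxidation by LC–MS of parallel unlabeled cultures. If you can obtain a known clodinafop oxidizer, run it in both formats. Without one, even two blanks remain provisional.

Product in cells establishes turnover, although it gives no specific activity. Longer exposure might explain such a difference, but that is untested.

Don't move every herbicide into cells, though. Nicosulfuron can go undetectably metabolized or untouched in cultures whose microsomes readily hydroxylate it. For that substrate, begin with microsomes plus NADPH and use maize CYP81A9 as the reference.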